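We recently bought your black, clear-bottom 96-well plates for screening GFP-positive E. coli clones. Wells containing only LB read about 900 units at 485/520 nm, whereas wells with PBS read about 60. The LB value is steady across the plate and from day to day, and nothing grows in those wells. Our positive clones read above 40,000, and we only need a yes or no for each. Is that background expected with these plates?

Yes, that background is expected, and it comes from the LB rather than the plates. The yeast extract in LB contains flavins and other compounds that absorb blue light and emit green, right where you measure GFP. Your PBS wells show that the plate and reader together contribute only about 60 units at most, and a steady LB reading with no growth is just what clean medium should give.

You can carry on screening as you are. Your positives are more than 40 times brighter than the medium, so the background accounts for only about 2% of their signal and will not interfere with a yes or no call.

On each plate, include two or three wells each of LB alone, a known positive and the same host strain without GFP, all at the same volume, typically 150 to 200 µL. The nonfluorescent cells are the best negative control because E. coli has a little fluorescence of its own. Provided they read near the LB value, a cutoff of around 5,000 units should separate your clones comfortably. Keep the gain fixed, since automatic gain can change the scale between plates, and use the same read direction each time. It is also worth checking OD600, or simply looking for turbidity, so that a well that failed to grow isn't scored as a negative clone. Restreak and retest anything with an intermediate reading, as it may be a mixed colony.

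If you later need to detect weak expression close to the background, pellet the cells and resuspend them in PBS, or grow them in a defined medium such as M9, which fluoresces much less. For your current screen, reading directly in LB is fine.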